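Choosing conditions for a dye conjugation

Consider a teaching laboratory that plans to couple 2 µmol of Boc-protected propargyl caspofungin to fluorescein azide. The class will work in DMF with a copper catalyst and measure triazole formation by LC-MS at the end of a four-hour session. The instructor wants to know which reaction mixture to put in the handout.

Most people would use only copper(I) iodide and ascorbate, trusting the protected amines to cause no trouble. That mixture can give no triazole, whereas adding 2,2′-bipyridine gives a good yield.

Use 8 mM alkyne and two equivalents of azide. Reasonable trial loadings are 0.2 equivalents each of copper(I) iodide and bipyridine, with 0.4 of sodium ascorbate. Since laboratories' results vary, check your batch by running a tiny matching reaction without ligand and comparing the two by LC-MS at four hours. Put bipyridine in the handout's main recipe.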